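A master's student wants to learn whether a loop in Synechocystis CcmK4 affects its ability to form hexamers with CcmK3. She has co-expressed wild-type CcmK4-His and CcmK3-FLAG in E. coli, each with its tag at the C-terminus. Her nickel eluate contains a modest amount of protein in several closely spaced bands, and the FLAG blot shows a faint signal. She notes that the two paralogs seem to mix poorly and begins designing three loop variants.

The usual approach tags both C-termini and reads band strength as mixing, but for this pair that design underreports association.

Question 1. Why is her conclusion premature?

Answer. The extra bands suggest proteolysis of C-terminally tagged CcmK4, whose recovery also drops when CcmK3 is co-expressed. Same-end tagging weakens the partner signal too, for reasons not yet established. Her faint band leaves little room to detect an effect of the loop.

Question 2. What should she change before making variants?

Answer. She should move His to the N-terminus of CcmK4 and keep FLAG on the C-terminus of CcmK3. Alongside, she should co-express His-tagged and FLAG-tagged CcmK4 as a positive control. She should expect intact, abundant bait and a clear partner band weaker than the control. That plasmid becomes the parent of her variants.

Question 3. Can she reuse this layout for another species?

Answer. She must test it first, because the evidence is qualitative and specific to this pair. She should co-express all four combinations of tag positions, include the bait-with-bait control, and select for good bait recovery and the strongest partner band.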